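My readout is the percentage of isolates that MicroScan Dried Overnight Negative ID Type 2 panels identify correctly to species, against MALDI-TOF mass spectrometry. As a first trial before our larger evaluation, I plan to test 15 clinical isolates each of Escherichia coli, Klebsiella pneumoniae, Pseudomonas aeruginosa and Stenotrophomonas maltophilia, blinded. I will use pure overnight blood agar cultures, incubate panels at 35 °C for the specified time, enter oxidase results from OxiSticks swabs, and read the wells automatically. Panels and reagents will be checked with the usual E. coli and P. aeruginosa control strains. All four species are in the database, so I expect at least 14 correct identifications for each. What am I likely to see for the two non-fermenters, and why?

All four species are in the database, but that only helps if each isolate produces the profile the database expects. Pure overnight cultures and blinding deal with mixed inocula and reader bias, and MALDI-TOF distinguishes these two non-fermenters well. Both are less reactive in sugar wells than the enterics, which the panel is designed for, though it leaves their identifications resting on fewer positive reactions.

The wells are read automatically, but oxidase is entered from a separate test, so I need to consider whether the swab serves both species equally. P. aeruginosa is strongly positive and should agree with the database. S. maltophilia is conventionally listed as negative, yet some isolates give weak or delayed positive reactions, depending on reagent sensitivity, medium and reading time. A swab loaded with growth from blood agar could therefore be scored positive where the software expects a negative.

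Would the controls catch that? E. coli is clearly negative and P. aeruginosa clearly positive, so both could pass while the swab calls a borderline organism positive. And because all 15 isolates share the same medium and swab type, the problem could affect several together.

Would one entry change the name? Oxidase is a major discriminator among non-fermenters, and with few other positive reactions to outweigh it, a positive could produce a low-probability call or favour an oxidase-positive species. I don't know how much variation this database tolerates or how many isolates will turn the swab purple, but just two failures would miss the target.

So I expect P. aeruginosa to reach or approach 14 of 15, with any misses most likely among mucoid or slow-growing isolates. S. maltophilia is at real risk of falling short, appearing as other non-fermenters or as uncertain identifications even when the wells have worked properly.

I would run the trial, recording each swab result and its time to colour within the manufacturer's reading window. After unblinding, I would reinterpret any oxidase-positive S. maltophilia profile with only that entry changed to negative, keeping the original call as the primary result. If the correct name returns, the oxidase step is what needs fixing before the larger evaluation.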